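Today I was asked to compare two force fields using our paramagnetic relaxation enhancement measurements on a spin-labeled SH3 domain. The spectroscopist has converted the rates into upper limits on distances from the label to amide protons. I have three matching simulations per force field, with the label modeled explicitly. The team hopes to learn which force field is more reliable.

With fast exchange, these rates average r^−6 over conformations, so a close approach in one run can compensate for its absence elsewhere. I'll therefore join the three trajectories, take R = [mean(r^−6)]^(−1/6), and only then average max(0, R − limit) across restraints. Any residue dominating the score goes back to the spectroscopist for an assignment check.

Even tight replicate agreement tells me nothing about other proteins. To claim general reliability, I'd need dozens of them, other observables to expose trade-offs, and a mixed-effects fit separating fixed force-field effects from random protein effects.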